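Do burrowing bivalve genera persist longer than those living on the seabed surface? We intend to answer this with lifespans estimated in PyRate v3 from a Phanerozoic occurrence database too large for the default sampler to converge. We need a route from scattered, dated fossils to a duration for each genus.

Fossils accumulate at preservation rate q, leaving unrecorded gaps of roughly 1/q at each end of a well-sampled lifespan. Duration, origination age minus extinction age, therefore depends on estimating q reliably.

Your database needs Gibbs sampling. Adding -mG multiplies q by Gamma-distributed lineage factors, but on some large bivalve datasets the posterior then jumps occasionally, even after prolonged stability. Without -mG, q and both ages nearly coincide with Metropolis-Hastings estimates.

Hence run Gibbs without -mG, comparing entire traces and each bin's q across ten age-randomised replicates. Calculate durations from converged runs, declaring that both lifestyles are assumed to preserve equally.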